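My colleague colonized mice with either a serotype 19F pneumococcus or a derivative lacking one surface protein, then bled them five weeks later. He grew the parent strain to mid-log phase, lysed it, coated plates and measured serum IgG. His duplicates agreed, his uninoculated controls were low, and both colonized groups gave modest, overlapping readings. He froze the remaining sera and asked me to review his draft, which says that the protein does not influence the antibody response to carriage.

The assay was tidy, but the conclusion needs a second coating antigen. His mice encountered pneumococci living in aggregates and biofilms, whose protein composition differs substantially from that of dividing broth cells. Carriage antibodies tend to bind biofilm lysate more strongly, and his plates may have missed the very part of the response that differs between groups. I recommend retesting the frozen sera as follows.

1. Confirm that the parent makes a good biofilm. Wash and dry a 24-hour culture, stain with 0.1% crystal violet, rinse, dissolve the dye in acidified ethanol and read at 595 nm. If it adheres poorly, include a strong former, or the retest will add little.
2. Dilute the coating strain 1:100 in Todd-Hewitt broth with 0.5% yeast extract. Leave it undisturbed in a 100 mm polystyrene dish for 24 hours at 37°C in 5% CO₂.
3. Remove the medium, wash gently twice with PBS, collect the attached cells in 1 mL PBS and pellet them. Harvest a parallel broth culture at an optical density of 0.3–0.5.
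4. Incubate both pellets at 37°C until clear in the same Tris-buffered saline containing 1% Triton X-100, deoxycholate and SDS.
5. Match protein by BCA and check it on a stained gel. Coat each lysate at 2 µg/mL in PBS overnight at 4°C, keeping detergent low and equal.
6. Titrate all sera around 1:1,000 on both coatings and compare unsaturated readings. Use the same wild-type lysates for both groups, and verify that naive sera stay low.
7. Report both background-corrected signals and each animal's biofilm-to-broth ratio, marking ratios as unreliable where broth readings approach background.

If a difference emerges, he should check carriage density for unequal exposure and assess capsule's contribution with an unencapsulated derivative. The groups may still match, since even a biofilm-deficient mutant can induce normal reactivity. The coating effect rests on limited evidence, so his own paired readings should decide what the draft says.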